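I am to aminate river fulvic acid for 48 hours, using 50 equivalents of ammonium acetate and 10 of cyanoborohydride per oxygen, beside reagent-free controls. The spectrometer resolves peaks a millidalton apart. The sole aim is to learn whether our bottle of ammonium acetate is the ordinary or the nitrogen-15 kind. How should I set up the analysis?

Natural carbon-13 peaks might seem a nuisance, but at this resolution they stand well clear of either product.

What catches my eye is the large excess, since a reaction pushed beyond its optimum can yield less. This one does, for unknown reasons: 50/10 gives roughly half the nitrogen-containing signal of 10/2. Were I counting ketones, I would undercount them.

To mislead me, though, that loss needs an answer that rests on how much product forms. Mine rests on where the product peaks sit. Dose cannot change the mass of a nitrogen atom, and even the halved signal is far above background.

So I will keep the recipe, acidify in the hood as always because of hydrogen cyanide, and search for gains of 1.0316 and 2.0287 Da per ketone. If the peaks that grow relative to the controls fit the first series, the bottle is ordinary. If they fit the second, it holds nitrogen-15.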